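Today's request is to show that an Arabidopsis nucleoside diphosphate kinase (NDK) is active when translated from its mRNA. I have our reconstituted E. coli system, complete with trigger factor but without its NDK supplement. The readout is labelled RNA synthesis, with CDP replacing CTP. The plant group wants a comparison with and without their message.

Skipping the supplement may still leave enough bacterial NDK to hide the plant enzyme. Trigger factor can remain heavily contaminated after stringent repurification, so I will exclude it, since translation proceeds without it. I will put the remaining tagged proteins through two stringent affinity passes and wash the ribosomes with salt and detergent, accepting a lower protein yield. The evidence is from just one lab, so I will check our no-message background before and after cleaning. Only then will I interpret the response to the plant mRNA.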